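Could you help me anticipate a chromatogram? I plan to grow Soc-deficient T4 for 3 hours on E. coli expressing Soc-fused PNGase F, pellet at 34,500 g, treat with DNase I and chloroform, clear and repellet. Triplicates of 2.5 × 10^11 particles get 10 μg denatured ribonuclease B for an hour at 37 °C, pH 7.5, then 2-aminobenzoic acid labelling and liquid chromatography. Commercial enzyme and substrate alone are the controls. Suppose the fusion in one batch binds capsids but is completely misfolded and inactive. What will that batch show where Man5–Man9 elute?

For peaks to appear at those positions, something would have to cut the glycans from ribonuclease B, because 2-aminobenzoic acid labelling needs a free reducing end. Denaturation and an hour at pH 7.5 and 37 °C will not break the glycan–asparagine bond to any useful extent.

With the fusion dead, the remaining candidate is the phage itself or the bacterial material pelleted with it. Your preparation is fairly crude, and the substrate-only control doesn't test this. However, a contaminant would need PNGase activity, or an endoglycosidase activity like Endo H that gives nearby peaks one GlcNAc shorter. Neither T4 nor ordinary laboratory E. coli is known to supply these. T4's lysozymes cut peptidoglycan next to N-acetylmuramic acid, which these glycans lack, and their weak action on chitin-like sugars is not a credible route to a Man5–Man9 ladder. Host proteases could produce glycopeptides, but the sugar would remain attached to asparagine and would not label.

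Carried-over bacterial sugars, such as maltodextrins or envelope fragments, could take up label. Two rounds of pelleting should remove most soluble material, though, and E. coli doesn't make high-mannose N-glycans. Any residue is likely to give small, stray peaks, and is very unlikely to match all five retention times and the characteristic proportions. Running the particles without substrate would identify such a peak if one appeared.

Expect that batch to show essentially baseline where Man5–Man9 elute, like the substrate-only control, with the usual excess-label peak early in the run and perhaps a little unrelated background. The commercial enzyme should give the full series, typically dominated by Man5 and Man6, confirming that the substrate and labelling worked. The capsids may look well loaded with fusion on a gel, but the glycans will stay on the protein.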